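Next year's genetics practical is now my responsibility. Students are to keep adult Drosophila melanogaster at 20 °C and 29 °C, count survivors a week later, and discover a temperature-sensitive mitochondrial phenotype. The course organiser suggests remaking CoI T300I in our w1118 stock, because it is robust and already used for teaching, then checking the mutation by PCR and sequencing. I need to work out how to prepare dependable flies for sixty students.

The class needs mutants that die in the warm vials, and T300I alone doesn't ensure that. Adults die within five days at 29 °C when CoIII residue 109 is leucine. With proline they have a normal lifespan. Most stocks, including at least one w1118 line, carry proline, so following the suggestion unchecked would probably leave everyone counting live flies.

If proline works by preserving a pocket for cardiolipin, that would make a nice discussion topic, but my preparation turns on which mothers I use.

First, I'll genotype CoIII 109 in our own w1118 culture. Its robustness is no guide, since neither residue causes detectable trouble without T300I. If it has leucine, I can use it. Otherwise I'll screen other stocks and take a confirmed leucine line as donor.

Second, I'll make T300I in that mtDNA, keeping some unmutated donor flies for controls. This choice has to come before construction. I couldn't add leucine afterwards by crossing in males, as only mothers transmit mtDNA.

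Third, to get the familiar teaching background, I'll cross mutant and control females to w1118 males over successive generations, always taking the daughters forward.

Fourth, I'll confirm T300I and leucine 109 in each recovered mutant line and check that it holds just one mtDNA type.

Fifth, I'll rear everything at 20 °C. Even the right mutants are healthy at 18–22 °C, so I won't judge them by those vials.

Finally, I'll rehearse the practical with mutants and nuclear-matched controls at both temperatures. Only the warm mutants should be dead within five days. If they are still alive after that, CoIII is the first thing I'll recheck.

I'll send our w1118 DNA for CoIII sequencing this week, and expand a line for sixty students only when it has passed the rehearsal.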